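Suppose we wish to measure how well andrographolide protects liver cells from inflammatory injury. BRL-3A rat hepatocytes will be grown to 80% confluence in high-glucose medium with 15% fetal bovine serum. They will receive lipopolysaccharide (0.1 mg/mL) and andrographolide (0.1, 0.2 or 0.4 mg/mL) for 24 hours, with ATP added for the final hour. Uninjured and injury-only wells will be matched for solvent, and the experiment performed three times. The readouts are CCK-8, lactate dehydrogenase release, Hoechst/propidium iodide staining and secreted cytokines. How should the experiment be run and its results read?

I'll start with what the cell meets at dosing. Andrographolide has a molecular weight of about 350, so these doses are roughly 285, 570 and 1,140 µM. Its anti-inflammatory effects usually appear at a few to a few tens of micromolar, and day-long exposure commonly becomes toxic in the tens to low hundreds.

Within minutes, the compound enters the cell and its reactive lactone begins attacking thiols. That inhibits NF-κB, but at these concentrations it should also drain glutathione and modify many other proteins. Over the following hours, I would expect oxidative stress, failing mitochondria, rounding and death. By the time ATP arrives at hour 23, many cells will probably be unable to mount the response being tested.

Could serum rescue them? Binding in 15% serum will lower the free concentration, but it would need to do so roughly tenfold or more, which I doubt. The doses also exceed the compound's aqueous solubility, so crystals may form, leaving the cells at a similar saturated exposure across doses. Solvent matching addresses neither problem.

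At measurement, dying cells will secrete less of many cytokines, which looks like protection. CCK-8 should fall, while LDH release and propidium iodide staining should rise, although washing away detached cells could hide some of that death.

I therefore expect these doses to add injury, and I would not run them as planned. I would first test andrographolide alone at about 1–100 µM for 24 hours in the same medium, keeping DMSO near 0.1% and checking for crystals. I would then choose three doses preserving at least 90% viability, perhaps 2.5, 5 and 10 µM, retain drug-only wells, and confirm that LPS plus ATP causes measurable injury. Protection means higher CCK-8, less LDH release and fewer propidium-positive cells than injury alone, together with lower cytokines per viable cell. Falling cytokines with falling viability should be read as toxicity.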